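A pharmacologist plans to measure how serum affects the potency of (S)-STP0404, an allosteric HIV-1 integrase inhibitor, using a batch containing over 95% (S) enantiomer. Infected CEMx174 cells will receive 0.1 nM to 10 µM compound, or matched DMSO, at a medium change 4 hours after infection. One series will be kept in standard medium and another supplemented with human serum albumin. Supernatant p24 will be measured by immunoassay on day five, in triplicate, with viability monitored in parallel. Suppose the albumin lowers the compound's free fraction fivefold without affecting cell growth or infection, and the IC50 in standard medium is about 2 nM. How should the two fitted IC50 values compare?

I expect activity to follow free drug, so I'll check what could break that proportionality. At 2 nM total, the (R) enantiomer is below 0.1 nM. If inactive, it shifts the apparent potency by about 5% at most, and that largely cancels in the ratio. To contribute or compete substantially, it would need roughly twentyfold greater affinity than the (S) form, which is unlikely at a stereoselective pocket.

Could the binding capacity run out? Added albumin is typically tens to hundreds of micromolar, thousands of times the drug concentration near the midpoint, so the fivefold reduction should hold there. Binding also equilibrates far faster than the assay runs.

Timing deserves a look because this class mainly disrupts virion maturation, allowing initially infected cells to release p24 in noninfectious particles. Five days permits roughly three or four replication cycles, however, so with a modest inoculum, spread should dominate the signal. Any first-round p24 sets a similar floor in both series, which the fit can accommodate.

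I expect the IC50 with albumin to be about 10 nM, against 2 nM in standard medium, a roughly fivefold rightward shift with similar slope and maximal inhibition. Both lie well inside the dosing range, and the potency of the free compound is unchanged.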